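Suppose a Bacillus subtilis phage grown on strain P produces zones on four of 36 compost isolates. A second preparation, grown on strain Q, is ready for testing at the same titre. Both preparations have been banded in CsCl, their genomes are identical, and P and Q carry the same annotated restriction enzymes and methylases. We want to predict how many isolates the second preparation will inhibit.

The usual prediction is four, which wrongly assumes that sequence is everything a phage carries from its producer.

Consider how infection makes a zone. Particles must adsorb, and their DNA must survive the cell's defences. Roughly, successful infections on isolate i equal N × A(i) × S(i,h), where N is the dose, A the adsorption probability and S the survival probability after growth on host h. Methylation acquired in h can change S. Banding preserves those marks, ordinary sequencing misses them, and annotations do not measure enzyme activity, so nothing establishes that S(i,P) equals S(i,Q).

If many isolates share a restriction barrier, they can cross the visibility threshold together. Four could become about twenty-five, although isolates without receptors stay resistant. Evidence for that magnitude is sparse, and methylation remains a suspected explanation.

It follows that we should forecast a wide interval, narrowing it only with other phages grown on P and Q. Then we hold N fixed, spot both stocks in triplicate and compare the inhibited sets. Swapping hosts tests reversibility, while dilution plating tests replication.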